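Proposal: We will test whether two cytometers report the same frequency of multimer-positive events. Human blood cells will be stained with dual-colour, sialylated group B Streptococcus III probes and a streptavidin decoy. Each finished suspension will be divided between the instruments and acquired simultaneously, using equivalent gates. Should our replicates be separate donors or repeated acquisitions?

Review: A positive gate defined by one reagent can collect unintended populations, and replication never removes that excess. These capsules do bind some B cells regardless of antigen specificity, apparently through sialic acid receptors called Siglecs. That would matter if you were reporting the frequency of specific cells.

Your question, though, concerns agreement between instruments reading the same suspension. Both receive the same mixture, and both should detect a fluorescent cell however it acquired its probe.

Keep the staining as written. Use several donors to span a range of frequencies, acquire duplicates to estimate repeatability, and analyse the paired differences between instruments.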